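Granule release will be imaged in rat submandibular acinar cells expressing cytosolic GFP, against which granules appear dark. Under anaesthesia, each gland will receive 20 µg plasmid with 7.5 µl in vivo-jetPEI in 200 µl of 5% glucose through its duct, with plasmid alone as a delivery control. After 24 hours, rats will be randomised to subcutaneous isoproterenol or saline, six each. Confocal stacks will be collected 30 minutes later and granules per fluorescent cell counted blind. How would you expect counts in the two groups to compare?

Let's follow one acinar cell from the moment fluid comes up the duct. Its apical surface meets glucose solution and positively charged DNA complexes, some of which it takes up. Polyethylenimine can disturb membranes, so we should ask whether it makes the cell discharge its granules. Since refilling takes roughly a day or more, a large discharge now could leave little to release tomorrow.

How large would it need to be? We would need most granules lost from most transfected cells, with little recovery by 24 hours. Wholesale discharge in these cells depends on sustained beta-adrenergic signalling through cyclic AMP, and a brief membrane disturbance or calcium leak is a poor substitute. We might get some local release or injury, but near-complete emptying is unlikely. The saline group will show us directly whether the fluorescent cells are well stocked.

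Overnight, our cell makes GFP, which fills the cytosol and outlines the granules. Then comes the injection. After saline, it stays largely at rest. After isoproterenol, cyclic AMP rises within minutes, and granules fuse with the apical canaliculi and collapse into them, each over roughly a minute. Thirty minutes allows many such events and almost no replacement.

Could we miss that loss because fused granules or vacuoles also exclude GFP? They would have to persist in numbers approaching those of the granules released. Most fused granules disappear quickly, and we can distinguish large vacuoles and continuous canaliculi by their shapes through the stack, so this should at most soften the difference.

We should therefore expect clearly fewer granules per fluorescent acinar cell after isoproterenol, while cells from saline-treated rats remain packed with them. Depletion need not be complete at 30 minutes, but the difference can reasonably be read as stimulated exocytosis.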